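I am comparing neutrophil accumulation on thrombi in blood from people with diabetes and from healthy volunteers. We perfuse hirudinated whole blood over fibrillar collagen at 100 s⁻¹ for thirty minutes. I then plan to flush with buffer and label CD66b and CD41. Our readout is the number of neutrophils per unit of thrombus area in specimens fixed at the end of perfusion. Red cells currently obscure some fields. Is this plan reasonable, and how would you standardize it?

Yes, go ahead with the flush. Removing blood causes trouble when you track living neutrophils afterward, because they slow down and lose their upstream preference around thrombi. You are counting fixed cells, and their recruitment has already taken place under flowing blood. An ordinary wash and stain suits that measurement.

At thirty minutes, switch to buffer containing calcium and magnesium, keeping the same flow rate and avoiding bubbles. Rinse just long enough to clear the red cells, then fix promptly. Use identical rinse times and delays for every sample, so that any loss of loosely attached cells reflects the same handling.

Block, stain for CD66b and CD41, add a nuclear dye and wash off unbound antibody. Image preset positions along each channel with constant settings. With the group labels hidden, count nucleated CD66b-positive cells touching thrombi and divide by the CD41-positive area. Report that area too, since thrombus size may differ between groups.

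Average the fields within each donor, compare groups using donors as replicates, and describe the result as accumulation at thirty minutes.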